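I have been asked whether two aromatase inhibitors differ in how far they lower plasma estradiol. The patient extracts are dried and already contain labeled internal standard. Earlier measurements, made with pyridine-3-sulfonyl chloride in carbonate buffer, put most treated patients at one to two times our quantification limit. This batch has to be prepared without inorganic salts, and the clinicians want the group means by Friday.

Those means depend on keeping low samples measurable. Reaching for DMAP would more than double my quantification limit, and the internal standard cannot restore signal. DMAP suits the aryl fluoride MPDNP-F, but it shortchanges sulfonylation, even with dansyl chloride. I'll add quinuclidine free base in acetonitrile with the reagent, enough to neutralize all the HCl, which should preserve our carbonate yield. The evidence is slim, so first I'll derivatize equal spikes with quinuclidine and with carbonate, desalt them identically, and look for matching absolute product areas.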